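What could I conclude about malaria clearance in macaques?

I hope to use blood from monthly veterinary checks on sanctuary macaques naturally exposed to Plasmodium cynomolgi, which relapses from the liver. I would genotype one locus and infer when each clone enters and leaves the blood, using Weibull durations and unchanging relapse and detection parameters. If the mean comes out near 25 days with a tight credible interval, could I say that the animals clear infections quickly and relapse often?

Saying so straight away could turn an error of the model into a claim about macaques. With simulated P. vivax cohorts and one locus, such a model consistently puts both clearance and relapse too early. Your species is not guaranteed to behave alike, but if it does, the true mean could sit well beyond even a tight interval.

Find out by giving the model monkeys whose histories you control. Simulate a few cohorts with a mean duration of 25 days and a few with about 75, keeping your veterinary schedule, detectability and fitted shape k. Divide each mean by Γ(1+1/k) to get the Weibull scale. Analyse them under the same priors, and see whether the durations and times to relapse match what went in. Watch the 75-day runs especially, since they show whether slow clearance can pass for fast. Merely switching relapses off is no substitute, because that fit could be short too.

Should both scenarios come back right, quote your estimates as they stand. Should they miss badly in both directions, describe the quantity as poorly identified, without a bound. Should they come back low, write "probably at least 25 days", treat time to relapse likewise, and drop the claim of quick clearance.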